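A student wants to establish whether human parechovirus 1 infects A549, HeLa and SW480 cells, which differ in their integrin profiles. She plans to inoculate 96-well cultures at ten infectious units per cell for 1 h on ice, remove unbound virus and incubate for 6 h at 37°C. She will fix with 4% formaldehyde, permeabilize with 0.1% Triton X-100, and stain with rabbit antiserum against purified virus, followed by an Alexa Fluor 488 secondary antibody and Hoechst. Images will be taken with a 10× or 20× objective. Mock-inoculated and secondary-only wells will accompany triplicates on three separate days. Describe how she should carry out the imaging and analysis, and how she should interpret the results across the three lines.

Your student's antiserum detects capsid, whether newly made or left from the inoculum, so consider what she would see without replication. Bound or internalized particles should give faint surface or endosomal dots. Replication over six hours should produce far more antigen, filling the cytoplasm. At this dose and magnification, input is unlikely to mimic that. Wells fixed straight after the cold binding step would provide a useful baseline. Cellular autofluorescence and nonspecific antibody binding are covered by her mock and secondary-only wells.

She should image preset fields with identical, nonsaturating exposures, segment the Hoechst nuclei, and measure background-subtracted green intensity in a surrounding cytoplasmic ring. She can set thresholds for each line above its mock and input signals, check the classifications visually, and report the percentage positive among roughly a thousand cells per well. Total cell counts will flag detachment.

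Bright cytoplasmic staining means that a line supports entry and viral protein production, which is the likely outcome in all three, though the percentages may differ. A negative line means no detectable infection by six hours. Differences may reflect integrin use, but attributing them to a particular integrin requires blocking or knockout, and demonstrating infectious progeny requires titration.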